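A hasty reader would take a low propagation estimate from calcium imaging to mean that activity dies out quickly in that brain. But following only a few neurons in slow frames drags the estimate down, so unequal cell counts can manufacture a difference between animals.

I also read about ranking silencing RNAs by the dimming of a fluorescent reporter. Those aimed far along a long target insert can look feeble, possibly because the RNA folds differently there. Both rankings partly sort their subjects by something incidental.

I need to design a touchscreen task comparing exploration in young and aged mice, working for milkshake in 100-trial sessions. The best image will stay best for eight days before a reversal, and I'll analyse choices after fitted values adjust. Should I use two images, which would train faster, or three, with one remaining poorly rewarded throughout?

I should ask whether my tally can grow for an unrelated reason, since any group with more of that reason will be wrongly singled out. Habit would be my equivalent of cell count or target position. If aged mice are more set in their ways, I suspect they would come out as the keener explorers. I can equalise neurons by discarding some, but can't trim habit that way, so the design must help.

I'll take three images. With two, the lower-valued choice after reversal is nearly always the old favourite, and waiting for values to adjust leaves a habit that may run for dozens more trials. I'll count former-best and never-best choices separately, the latter being neither optimal nor practised. Extra exploration should raise never-best choices too, whereas habit should favour just the former best. Since this remedy is unvalidated, I'll simulate both possibilities on my schedule before training any mice.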